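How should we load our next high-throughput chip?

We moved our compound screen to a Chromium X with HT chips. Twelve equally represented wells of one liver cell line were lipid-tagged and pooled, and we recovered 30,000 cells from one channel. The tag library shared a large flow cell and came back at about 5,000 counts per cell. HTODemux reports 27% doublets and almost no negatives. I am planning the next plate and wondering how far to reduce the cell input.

Your loading explains less than half of that figure. HT chips produce around 0.4% doublets for every 1,000 cells recovered, giving you 12%. With twelve equal wells, eleven twelfths of those carry two different tags, so you should see about 11%.

Suspect the caller first. Very deep tag data can push HTODemux and GMM-Demux into calling single cells doublets, and reducing input would sacrifice throughput without fixing that. Reprocess with CellBouncer's demux_tags or deMULTIplex2.

This behaviour is not widely documented, so confirm it on your plate. Draw three random subsets of tag reads at each of 0.5%, 2%, 10% and 50%. Keeping the cell list fixed, run HTODemux and the new caller on each subset and the complete library. If only HTODemux drifts well above 11% as reads accumulate, it is overcalling. If both remain high throughout, look into clumping, staining and loading.

Don't simply choose whichever program reports the fewest doublets. With hashSolo, or hashedDrops at confident.min=0.5, half or more of real doublets can pass as singlets in lipid-tagged lines. Watch the unassigned fraction too, particularly with default hashedDrops.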